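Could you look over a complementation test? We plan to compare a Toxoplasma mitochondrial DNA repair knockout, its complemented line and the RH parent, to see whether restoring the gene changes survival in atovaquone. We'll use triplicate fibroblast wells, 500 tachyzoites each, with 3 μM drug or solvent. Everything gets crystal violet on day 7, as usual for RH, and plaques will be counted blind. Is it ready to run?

You are judging an impaired strain once, on a healthy strain's calendar. Whenever an outcome takes time to become visible, anything still on its way is recorded as never having happened. Prion-infected brain slices pose a similar timing problem: normal slices lose neurons many weeks after those that overproduce prion protein, so an endpoint adapted from the faster tissue finds no damage.

Your visible outcome is a plaque, which requires repeated rounds of growth. The knockout's survival could be badly underestimated, and with all three lines looking blank, you would conclude that the gene makes no difference.

Repair mutants can survive continuous atovaquone while growing too slowly to form plaques by day 7. Allow 4–5 hours for invasion, aspirate, then add drug and leave it on. Inspect spare treated plates on days 5 and 7 for clusters of healthy vacuoles. Fix solvent wells on separate plates at days 5–7, but fix the treated plates of all three lines together at about day 12. That date comes from one lineage, so let your spares confirm it.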